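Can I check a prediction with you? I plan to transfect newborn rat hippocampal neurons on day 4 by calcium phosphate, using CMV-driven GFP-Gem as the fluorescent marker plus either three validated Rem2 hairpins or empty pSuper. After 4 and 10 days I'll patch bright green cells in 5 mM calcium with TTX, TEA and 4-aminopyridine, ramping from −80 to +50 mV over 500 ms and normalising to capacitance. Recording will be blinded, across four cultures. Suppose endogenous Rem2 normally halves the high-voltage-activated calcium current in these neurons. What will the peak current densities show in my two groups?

On the face of it, removing something that halves the current should double it, so the hairpin cells would approach twice the peak density of the pSuper cells as Rem2 runs down.

Could transfection itself upset that? Calcium phosphate can stress neurons, but both groups get it and have days to recover, so it is unlikely to hide a twofold difference. What you're transfecting matters much more. Your marker is GFP-Gem, and Gem belongs to the same RGK family as Rem2. It binds calcium channel β subunits and strongly suppresses high-voltage-activated currents, and a GFP tag doesn't remove that activity. You're driving it from CMV and choosing bright cells, which will have the most of it.

Having Gem in both groups doesn't make it cancel out. Any channels released by Rem2 knockdown will be inhibited by the excess Gem, leaving almost no current in which to see a difference. Some low-voltage-activated T-type current may remain, but that won't report the effect you want.

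I'd replace the marker with plain GFP, and keep GFP-Gem as a separate positive control for inhibition. You could then see up to a doubling. As designed, expect very small high-voltage-activated current densities in both groups at both 4 and 10 days, with little or no difference between them, even though Rem2 is doing exactly what you suppose.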